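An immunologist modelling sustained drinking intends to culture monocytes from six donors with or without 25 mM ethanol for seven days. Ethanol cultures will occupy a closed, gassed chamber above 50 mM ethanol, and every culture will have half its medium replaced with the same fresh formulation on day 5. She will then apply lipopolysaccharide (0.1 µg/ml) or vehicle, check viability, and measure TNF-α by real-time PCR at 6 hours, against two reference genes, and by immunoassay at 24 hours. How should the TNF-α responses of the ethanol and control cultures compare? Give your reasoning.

Ethanol's effect on monocytes depends on duration. Hours of exposure dampen TLR4 signalling, whereas several days weaken restraints such as IRAK-M and increase NF-κB activation. Evaporation could turn a week's treatment into a brief one, but the closed chamber and ethanol reservoir counter that loss, and the day 5 feed contains ethanol too, so exposure is sustained. At 25 mM, little toxicity is expected, and ethanol alone should leave TNF-α near background.

After lipopolysaccharide, the ethanol cultures should therefore respond more strongly than their donor-matched controls, with more TNF-α mRNA at 6 hours and more secreted protein at 24 hours, by a margin that varies among donors.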